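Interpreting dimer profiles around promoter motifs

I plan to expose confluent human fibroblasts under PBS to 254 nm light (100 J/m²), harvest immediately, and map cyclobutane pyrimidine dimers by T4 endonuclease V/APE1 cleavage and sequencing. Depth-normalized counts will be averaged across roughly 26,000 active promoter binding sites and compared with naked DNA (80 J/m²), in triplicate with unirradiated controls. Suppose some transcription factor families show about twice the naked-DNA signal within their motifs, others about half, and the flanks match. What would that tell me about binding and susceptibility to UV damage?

I picture a fibroblast losing its medium, sitting briefly in PBS and receiving seconds to a minute or two of UV. Is its promoter still in the state I want to measure? A few minutes in buffer may start stress signaling, but should not strip factors from thousands of sites. Each dimer forms within about a picosecond of absorption, recording the DNA's shape at that instant. Excision repair takes hours to remove much of this damage, so an immediate harvest leaves it far too little time to halve a signal.

Next I wonder whether 100 J/m² produces a pattern peculiar to high doses. The cell would probably die eventually, but it is harvested long before that. I roughly expect one dimer per several kilobases, so a typical motif receives none, and very few receive two. Nearly every lesion therefore forms in a previously undamaged site. Saturation or photoreversal would matter only if a substantial fraction of a given position had dimerized, which is unlikely even at most hotspots. Lesion-driven displacement of factors is similarly too rare to reshape the average.

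I also consider that naked DNA gets a different dose and lacks cellular shielding. In this nearly linear range, those differences mainly scale the total yield, which depth normalization removes. They would not double some motifs and halve others while leaving their flanks matched. The naked DNA also accounts for each motif's dipyrimidine content.

I would therefore conclude that protein occupancy changes UV susceptibility locally, in a family-dependent direction. Some complexes probably hold adjacent pyrimidines at distances and angles favoring dimerization, while others restrain them unfavorably. The twofold increases and decreases describe initial damage formation relative to naked DNA, averaged over occupied and unoccupied copies, so effects at individual bound positions may be larger. They do not by themselves measure binding strength, later repair or mutation rates.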